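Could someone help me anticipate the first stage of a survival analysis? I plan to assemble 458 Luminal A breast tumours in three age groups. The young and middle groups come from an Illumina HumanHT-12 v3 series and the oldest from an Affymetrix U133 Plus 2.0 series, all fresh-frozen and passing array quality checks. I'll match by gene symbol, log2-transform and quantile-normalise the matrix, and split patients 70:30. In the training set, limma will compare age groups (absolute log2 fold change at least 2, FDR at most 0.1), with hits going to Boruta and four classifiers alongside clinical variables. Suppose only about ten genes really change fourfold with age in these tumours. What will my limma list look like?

Your oldest group is the only one measured on Affymetrix, so age and platform are completely confounded. The platforms use different probes, and the same gene can easily read several log2 units apart. Quantile normalisation equalises each sample's overall distribution but leaves those gene-specific offsets. With about 320 training samples, offsets above your fold-change cutoff will easily pass the FDR threshold.

The test set shares the confounding, so it will appear to confirm them, and the classifiers may exploit any survival difference between the series. ComBat cannot separate the effects, because removing platform also removes the oldest group's age signal. You need all ages on one platform, or overlapping ages on both. Otherwise, restrict the analysis to young versus middle.

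Expect a list far longer than ten, roughly hundreds of genes and possibly over a thousand, nearly all platform artefacts from comparisons with the oldest group. The real genes will be buried or masked, while young versus middle should yield only a handful at most.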